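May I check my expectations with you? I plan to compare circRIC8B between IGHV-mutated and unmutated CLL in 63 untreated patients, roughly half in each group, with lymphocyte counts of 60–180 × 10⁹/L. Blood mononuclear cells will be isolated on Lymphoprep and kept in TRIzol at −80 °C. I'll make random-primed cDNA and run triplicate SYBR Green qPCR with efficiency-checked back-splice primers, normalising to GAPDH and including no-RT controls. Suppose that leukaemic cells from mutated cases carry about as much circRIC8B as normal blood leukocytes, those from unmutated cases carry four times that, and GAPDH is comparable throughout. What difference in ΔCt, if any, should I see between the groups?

Lymphoprep collects T cells, NK cells and monocytes along with the leukaemic B cells, so your qPCR reads an average weighted by each population's RNA. Could the normal cells dominate that average? They usually amount to a few × 10⁹/L, so at counts of 60–180 × 10⁹/L your preparations should be roughly 90–95% leukaemic or better. To supply most of the signal, that minority would need far more circRIC8B per cell, yet you're supposing normal leukocytes match the mutated cases.

Let me allow them 10% of the RNA. The mutated group stays at 1, while the unmutated group becomes 0.9 × 4 + 0.1 × 1 = 3.7. That is 1.9 cycles, against 2.0 for pure cells, a loss within ordinary replicate scatter, so sorting wouldn't change the answer.

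With near-100% efficiency and ΔCt defined as Ct(circRIC8B) minus Ct(GAPDH), expect the unmutated group's mean ΔCt to be about 2 cycles lower, corresponding to nearly fourfold higher expression.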